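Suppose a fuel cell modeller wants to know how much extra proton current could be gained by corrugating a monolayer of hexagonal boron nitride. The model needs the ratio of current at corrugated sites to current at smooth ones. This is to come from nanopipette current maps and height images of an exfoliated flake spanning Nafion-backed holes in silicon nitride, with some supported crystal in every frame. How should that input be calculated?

Write each settled current magnitude as I = b + p, where b is the background and p is the proton current. If wrinkles and featureless areas over a hole average W and F, the required ratio is

R = (W − b)/(F − b).

On flat crystal over intact nitride, p is zero. However, some wrinkles carry proton current out over the nitride, even from neighbouring holes. If these occupy a fraction f of the supported pixels and add a mean current q, averaging all supported pixels gives b + fq. The calculated ratio becomes

R′ = (W − b − fq)/(F − b − fq).

The smaller denominator loses proportionally more, so the model would overstate the benefit of corrugation. With a true ratio near five, an fq equal to half the featureless signal would give about nine.

The remedy is to make f zero. Overlay an atomic force micrograph taken after Nafion coating that includes adjacent holes, and trace the wrinkles. Estimate b solely from flat supported areas away from wrinkles and rims. Take W and F only from over the holes, and give the modeller the resulting R.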